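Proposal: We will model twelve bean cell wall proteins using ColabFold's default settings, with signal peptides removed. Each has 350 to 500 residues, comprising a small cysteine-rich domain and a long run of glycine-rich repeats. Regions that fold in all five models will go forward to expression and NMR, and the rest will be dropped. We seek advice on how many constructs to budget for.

Review: Chain length is the usual concern in such a screen, but 500 residues is comfortably manageable. My concern is that the budget rests on a database search with very monotonous sequences. Searches built to avoid chance resemblances can miss relatives of such sequences, and a predictor deprived of relatives may return no structure even where one exists.

Here, the default MMseqs2 search could align the cysteine-rich domains and leave the repeats almost bare, probably because it suppresses compositionally biased matches. All five models would share that gap, so their agreement on coil would offer no protection. You would budget for too few constructs and drop possible folds. The evidence comes from silk and is thin, so for bean proteins this is a suspicion to test.

Before fixing the number, count non-gap sequences at every residue. Where the repeats are shallow, search them unmasked with Jackhmmer against UniRef90, small BFD and MGnify, starting at 50% query coverage and 20% identity. This can recover hundreds of times more sequences. Merge the hits, confirm that the repeats themselves gained depth, and predict again. Budget a construct for each region whose topology recurs across independent runs, treating it as a candidate for NMR to test.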